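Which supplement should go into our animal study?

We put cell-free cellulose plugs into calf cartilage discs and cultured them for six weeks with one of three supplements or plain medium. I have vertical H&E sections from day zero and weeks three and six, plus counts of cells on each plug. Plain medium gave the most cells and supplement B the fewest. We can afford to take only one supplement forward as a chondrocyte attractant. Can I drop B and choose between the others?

Best answer: Cells on such plugs seem to come mainly from the articular surface, which loosens over weeks in culture and lets chondrocytes escape. A supplement that preserves it can therefore finish last, so keep B for now.

Have your slides coded, and grade the entire surface in every section you counted: 0 if smooth, 1 if the thin top layer (lamina splendens) is gone, 2 for moderate superficial erosion, and 3 for total surface loss. Day zero shows your preparation damage. Reduce each disc to one grade and one count, and plot both by supplement and week. Compare counts overall, then among discs of similar grade and age.

If B's discs are smoother, it may be protective and could still attract cells. Your best candidate gives more cells without more erosion, although division could contribute. If grades hardly overlap, these slides cannot rank attractants.

The link is only an association, labs disagree about it, and matching grades is unvalidated. Check that counts follow erosion across several of your calves before committing animals.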